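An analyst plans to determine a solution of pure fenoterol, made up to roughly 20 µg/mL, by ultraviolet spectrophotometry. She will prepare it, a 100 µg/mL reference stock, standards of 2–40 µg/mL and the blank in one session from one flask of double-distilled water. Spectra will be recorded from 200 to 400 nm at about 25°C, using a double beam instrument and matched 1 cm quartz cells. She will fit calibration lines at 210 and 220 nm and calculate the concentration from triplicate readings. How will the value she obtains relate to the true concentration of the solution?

The detail that stands out is the use of 210 and 220 nm, where many solvents and trace contaminants absorb and readings are not very selective. That would matter if the sample contained something absorbing that the standards or blank lacked. Here the drug is pure, water and quartz both transmit well at these wavelengths, and every solution comes from the same flask of water. Any small background is therefore shared and is removed by the blank in the matched cell.

Sample and standards also have essentially the same pH, temperature and age, so fenoterol will absorb in the same way in each. At roughly 20 µg/mL, the sample lies in the middle of the calibration range, and the usual inspection of the fitted lines will confirm the linear working range.

Her value should agree with the true concentration within ordinary weighing, dilution and photometric error, roughly 1–2% with careful work. The results at 210 and 220 nm should also agree with each other to about that extent.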